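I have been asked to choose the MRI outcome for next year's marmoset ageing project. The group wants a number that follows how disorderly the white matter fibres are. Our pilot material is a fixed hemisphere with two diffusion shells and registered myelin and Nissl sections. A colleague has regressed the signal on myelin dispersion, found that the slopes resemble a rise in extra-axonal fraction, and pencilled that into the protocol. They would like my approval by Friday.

Before approving, I need to know whether that slope belongs to dispersion. Disorderly white matter tends to hold less myelin, so the slope may include falling density. Fanning fibres and fewer axons both lower anisotropy. They differ mainly in the spherical mean, which fanning leaves alone, so a slight inherited drop could commit the whole project to the wrong outcome.

I will take each shell's l=0 and l=2 measures and fit Y = Xβ, with an intercept and centred area fraction and dispersion from both stains together. Multiplying the myelin dispersion slopes by that metric's 0.1th to 99.9th percentile range gives Δy, and bootstrapping voxels gives its covariance C.

Next I will simulate each candidate parameter's signal derivative at our baseline, with mean μ and covariance Σ. I will score Δy under N(aμ, a²Σ + C), integrate over signed change size a, and normalise.

If the adjusted means are flat and the dispersion pattern fits, I will recommend orientation dispersion. If nothing fits, the pilot cannot justify an outcome yet.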